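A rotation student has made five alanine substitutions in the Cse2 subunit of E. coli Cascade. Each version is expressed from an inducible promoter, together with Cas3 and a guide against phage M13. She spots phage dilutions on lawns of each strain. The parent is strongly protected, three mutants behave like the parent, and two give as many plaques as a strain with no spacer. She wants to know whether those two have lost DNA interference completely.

A plaque grows through repeated infection cycles, whereas a transformant colony depends on plasmid establishment in one cell.

**Why might her plates mislead?** Repeated infection probably overwhelms partial defence, so weak mutants can look dead.

**What should she do?** Induce cas genes and guide, make cells competent, and electroporate empty, target and seed-mismatched escape plasmids separately. Calculate log10(empty/target efficiency), then subtract the no-spacer value.

**What shows residual activity?** Any reproducible target reduction counts, provided the escape plasmid transforms normally. Evidence for this greater sensitivity is limited, so a known weakened mutant is a useful check.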